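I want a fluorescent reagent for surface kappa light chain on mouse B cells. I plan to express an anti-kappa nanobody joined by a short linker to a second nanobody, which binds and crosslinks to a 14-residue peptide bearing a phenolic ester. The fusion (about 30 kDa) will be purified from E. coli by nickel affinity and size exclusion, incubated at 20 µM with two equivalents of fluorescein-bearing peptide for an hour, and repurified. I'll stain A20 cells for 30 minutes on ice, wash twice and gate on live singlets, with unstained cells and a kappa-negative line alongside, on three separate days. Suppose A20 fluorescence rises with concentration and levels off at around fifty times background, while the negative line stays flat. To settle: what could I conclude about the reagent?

You could conclude that the reagent works as a fluorescent stain for surface kappa light chain, with saturable binding and ample signal for flow cytometry, provided the pattern holds on all three days.

A20 cells display kappa-bearing surface immunoglobulin. The fluorescein is on the peptide, so bright staining requires both halves of the fusion to function: one must carry the peptide and the other must bind the cell. The plateau is what you expect as a finite number of sites fills, whereas nonspecific sticking usually keeps rising with concentration.

Could leftover fluorescent peptide account for the signal? Two equivalents leaves at least one unreacted, but a peptide of roughly 2 kDa separates readily from a 30 kDa protein during repurification. Any remainder would have to bind A20 strongly and saturably while ignoring the negative line, which is implausible. Staining on ice also suppresses fluid uptake, and the live gate removes sticky dead cells, so free peptide does not change the reading.

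For routine staining, use the lowest concentration that sits comfortably on the plateau, and keep the same 30 minutes on ice and two washes. The half-maximal concentration is useful for comparing batches, as an apparent value under these conditions. Fifty times background should separate positive and negative cells cleanly, with the exact brightness on other B cells depending on how much surface kappa they carry.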